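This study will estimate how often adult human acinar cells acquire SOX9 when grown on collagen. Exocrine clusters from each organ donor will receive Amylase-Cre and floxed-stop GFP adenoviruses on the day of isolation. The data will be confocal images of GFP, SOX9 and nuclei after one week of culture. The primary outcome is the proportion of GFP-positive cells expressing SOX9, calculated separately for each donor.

The primary analysis will use clusters transduced overnight at 4°C in serum-free medium, with each virus at a multiplicity of 100, then washed and plated at 37°C. Warm transduction labels fewer cells because the amylase promoter fades during delivery. Cold preserves acinar identity while permitting transduction, leaving the promoter able to drive Cre on rewarming. Exposure will not be shortened, since a few cold hours are unreliable. We anticipate labelling approaching 30%, but supporting evidence is limited, so each donor will also supply a warm overnight comparison, scored as GFP-positive cells per nucleus.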